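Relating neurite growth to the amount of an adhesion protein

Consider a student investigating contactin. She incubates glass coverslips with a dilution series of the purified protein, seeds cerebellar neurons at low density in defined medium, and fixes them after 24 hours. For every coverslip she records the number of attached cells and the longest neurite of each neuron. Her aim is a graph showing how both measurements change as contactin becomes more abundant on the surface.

Such measurements arise from the coating plus the glass, which cells apparently condition with shed proteins, even within one serum-free day. This background can conceal contactin's effect. To remove it, use hexagonal gold nanodot arrays and passivate the surrounding glass with polyethylene glycol (PEG). Tether contactin to the dots by a membrane-proximal His tag and nickel-loaded thiol-nitrilotriacetic acid. Vary the spacing, d, in nanometers: single occupancy gives 1.155 × 10⁶/d² molecules/µm². Because laboratories report mixed results, measure growth on bare glass yourself, and confirm that PEG alone binds essentially no cells.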